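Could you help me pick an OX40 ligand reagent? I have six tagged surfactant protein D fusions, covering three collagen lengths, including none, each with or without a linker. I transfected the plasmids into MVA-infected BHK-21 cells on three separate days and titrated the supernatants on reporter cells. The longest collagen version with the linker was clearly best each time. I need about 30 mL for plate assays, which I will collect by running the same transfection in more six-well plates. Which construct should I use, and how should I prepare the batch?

Use the longest collagen version with the linker.

A ranking like yours can mislead when the cassette is later inserted into a poxvirus genome, where collagen-containing fusions may be expressed poorly and fall behind a collagen-free design. Your batch, however, will come from transfected plasmid, in the same infected cells and plate format as your comparison. You have already measured the output of your production process three times, so you can go ahead with the winner alone.

1. Prepare enough sequence-verified plasmid for the whole batch, using the same purification method as before.
2. Divide the required volume by the volume you recover per well, and add a margin. At 2 mL per well, three six-well plates give about 36 mL before handling losses.
3. Keep cell density, MVA stock, multiplicity, DNA amount, transfection reagent and timing as they were. These are the conditions under which your ranking holds.
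4. Include a few additional infected wells transfected with empty plasmid. Their medium will control for effects of the cells and vector on your assays.
5. Harvest at your usual time, pool the medium from the ligand wells, and clarify it. Deal with residual MVA by your laboratory's approved procedure, treating the control identically.
6. Titrate the pool beside a saved sample of the same construct and the control. Express activity as the dilution factor that gives a fixed signal below saturation.
7. Accept the batch if its activity is in line with your earlier runs. If it is unexpectedly low, check cell health and transfection efficiency, and compare secreted protein by a reducing blot against the tag.
8. Freeze single-use aliquots. Thaw one and titrate it to set the working dilution for your plate assays.

There is no need to carry a second design through this preparation.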